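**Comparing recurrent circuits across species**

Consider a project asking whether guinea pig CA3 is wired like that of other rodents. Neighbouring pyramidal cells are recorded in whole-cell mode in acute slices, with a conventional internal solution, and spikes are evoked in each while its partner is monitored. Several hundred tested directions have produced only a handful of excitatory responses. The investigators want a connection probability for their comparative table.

The customary estimate is the fraction of tested directions that respond, but this assumes that recording leaves synapses working. Pipettes advancing under pressure release internal solution, whose ATP and GTP may suppress transmission beforehand. In rat CA3, clean recordings can understate connectivity severalfold. Agreement with published values offers little protection when they rest on similar solutions.

1. Run the decisive control by interleaving conventional and ATP/GTP-free solutions in separate slices. Match age, temperature, subregion and cell spacing. Allow roughly 500 directions per condition to separate 1% from 4%. Limit pressure and repeated approaches, and track rundown without nucleotides.
2. Compute connections divided by tested directions for each solution, then the nucleotide-free rate divided by the conventional rate. Use intervals that allow for clustering by animal. A ratio clearly above one indicates masking.
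3. Fill and trace the cells. Frequent axon-to-dendrite contacts between apparently unconnected cells argue against severed axons, although not every contact is a synapse.
4. Where feasible, image a sparsely expressed, soma-targeted voltage indicator at 1 kHz, at room temperature to aid spike detection. Admit only cells with at least ten spontaneous spikes, as both sources and targets. Average each target around the source's spikes and normalise to the target's own spike height.
5. Accept responses that start within about 2 ms, rise quickly and decay slowly. Remove noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator. Confirm that responses are absent in unconnected neighbours and vanish under AMPA receptor blockade. Weak connections will be missed.

Evidence for the nucleotide effect is narrow, its mechanism is unproven, and it may not extend to guinea pigs. No fixed correction can therefore replace the comparison. Without these controls, the table should list a detection rate together with the internal solution.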